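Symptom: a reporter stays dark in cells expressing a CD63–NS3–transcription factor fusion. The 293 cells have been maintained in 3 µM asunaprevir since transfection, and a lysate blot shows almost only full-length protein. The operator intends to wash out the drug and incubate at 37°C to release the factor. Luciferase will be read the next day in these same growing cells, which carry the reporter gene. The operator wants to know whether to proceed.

Wash out the asunaprevir and return the cells to drug-free medium at 37°C, as planned. Rinse several times with warm medium to reduce carryover.

Washout followed by warming fails when the fusion has already been packaged into isolated extracellular vesicles. Cleavage stalls in those preparations, so vesicles meant to carry free cargo should be produced without inhibitor. Here the reporter is read in the living cells that express the construct. They keep making new fusion, which can cleave once the drug is gone, so the signal does not depend on reactivating protein in purified vesicles.

Keep one well in 3 µM asunaprevir as the off control and use a never-treated well as the on control. Collect samples at washout, several hours later and the next day. Measure luciferase, and blot for the transcription factor to follow the appearance of its free form. A dark reporter before washout is expected. If it remains dark afterward, check the never-treated well to separate drug carryover from a faulty construct or reporter.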